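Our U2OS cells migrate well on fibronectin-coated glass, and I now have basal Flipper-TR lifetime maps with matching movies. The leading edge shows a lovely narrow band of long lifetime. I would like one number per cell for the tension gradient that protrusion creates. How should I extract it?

Unadhered membrane reads about 0.25 ns above glass-adhered membrane, which probably explains why even stationary outlines show a band 1–2 µm wide. Protrusion's signature is the gentler decline continuing 10 µm or more inward.

Bin lifetime every 0.5 µm by distance d from the edge. Find where the pooled retracting-edge profile flattens, likely 2–3 µm, and drop that much from the front too. Fit τ(d) = a − G·d from there to 10–12 µm. Your number is G. Since this window is provisional, check that starting 1 µm deeper barely changes it.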